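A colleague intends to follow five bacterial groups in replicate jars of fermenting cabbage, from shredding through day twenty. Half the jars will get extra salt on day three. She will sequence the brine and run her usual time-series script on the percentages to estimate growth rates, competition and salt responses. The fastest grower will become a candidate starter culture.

The plan needs total cell counts. Bacterial numbers can climb enormously in fermenting cabbage, whereas a log-ratio Lotka-Volterra analysis of percentages holds them constant. With widely varying totals, its growth rates can part company entirely with an absolute fit, while interactions and especially perturbation effects stay comparable. This knowledge stretches no further than one dataset from mice on antibiotics, so brine needs its own check.

She should divide counts by their mean, then multiply each proportion by its sample's scaled count. Both versions should be fitted with ridge. After subtracting the reference group's absolute parameters from the remaining groups', she can correlate growth, competition and salt responses individually between versions. Refitting with jars removed and penalties altered will expose coefficients whose sign or rank wanders.

A scaled-count variance near or beyond 1 is a practical signal to leave log-ratio growth rates alone, and a smaller one guarantees nothing. I recommend adding the counts and selecting a starter only on stable estimates that both fits support.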